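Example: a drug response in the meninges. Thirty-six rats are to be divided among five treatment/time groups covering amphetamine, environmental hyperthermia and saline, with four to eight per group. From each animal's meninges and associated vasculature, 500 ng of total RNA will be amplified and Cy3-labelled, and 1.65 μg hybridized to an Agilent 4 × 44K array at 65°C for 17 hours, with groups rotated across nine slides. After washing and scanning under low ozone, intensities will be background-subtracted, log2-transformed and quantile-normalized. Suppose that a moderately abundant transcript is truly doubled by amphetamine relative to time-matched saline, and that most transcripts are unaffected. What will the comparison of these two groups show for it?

A true doubling should appear as a difference of about one log2 unit. A moderately abundant transcript sits well above background and below saturation, and quantile normalization will preserve its change because most transcripts are unaffected.

Could differences among the nine slides create or hide that signal? To bias the comparison, slide would have to track treatment, but the groups are rotated across slides. Overall differences in brightness from hybridization, washing or scanning are largely removed by normalization. What remains is probe-specific scatter, roughly 0.1 to 0.2 log2 units at this intensity, which is small beside a doubling and shrinks on averaging. Even allowing a rough total standard deviation of 0.3, including variation between rats, four to eight animals per group give a standard error for the difference of about 0.15 to 0.2.

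The straightforward expectation holds. The transcript will be clearly higher after amphetamine than after time-matched saline, by close to twofold, or slightly less because arrays tend to compress ratios.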